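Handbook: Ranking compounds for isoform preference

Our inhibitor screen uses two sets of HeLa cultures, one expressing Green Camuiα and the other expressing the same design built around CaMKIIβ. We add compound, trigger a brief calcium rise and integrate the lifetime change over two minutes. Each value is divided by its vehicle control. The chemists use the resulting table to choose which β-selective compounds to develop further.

These integrals arise from initial activation plus activity prolonged by phosphorylation between adjacent holoenzyme subunits. Lysate evidence suggests that the shared tags disrupt β assembly while sparing α, which could mimic selectivity.

1. Run both sensor lysates on Superose 6 with fluorescence detection, because vehicle normalization cannot restore missing sustained activity.
2. Compare each with its singly tagged isoform, because extra late peaks reveal smaller species.
3. Check a denaturing gel, since cleavage also produces late peaks.
4. Retag defective sensors, confirm assembly and rescreen before ranking, so that compounds face comparable enzymes.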